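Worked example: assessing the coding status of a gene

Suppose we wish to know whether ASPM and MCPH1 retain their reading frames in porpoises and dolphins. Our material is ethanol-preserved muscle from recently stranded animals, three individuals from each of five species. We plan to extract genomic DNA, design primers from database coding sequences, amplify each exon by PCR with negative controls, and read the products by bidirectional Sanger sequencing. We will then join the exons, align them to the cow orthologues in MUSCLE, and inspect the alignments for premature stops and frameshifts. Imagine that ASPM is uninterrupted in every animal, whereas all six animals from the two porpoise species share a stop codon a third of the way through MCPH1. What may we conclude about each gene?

We may conclude that ASPM retains its reading frame across the sequence examined in all five species, and that the conventional MCPH1 reading frame is interrupted in both porpoises.

Could the stop be an amplification or sequencing error? Polymerase errors are rare and scattered, and direct Sanger sequencing reads the consensus of many product molecules. An error would have to arise very early to dominate even one reaction, and here it would have to strike the same codon in six separately amplified animals. Reading both strands guards against miscalled bases, while clean negative controls argue against a shared contaminant. Muscle from recent strandings, preserved in ethanol, should also provide adequate template. We can therefore accept the stop as real. Random errors are still less likely to have concealed a disruption in ASPM in all fifteen animals.

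A stop a third of the way through MCPH1 removes about two thirds of the predicted protein, including the C-terminal BRCT domains, and may trigger nonsense-mediated decay of the transcript. Its presence at the same position in both species is most simply explained by one mutation in their common ancestor.

These conclusions concern coding capacity, which is what we set out to assess. ASPM shows no sign of being a pseudogene, whereas porpoise MCPH1 cannot encode the usual full-length protein and is a candidate pseudogene, although a shorter product remains possible.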